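When does a fair-looking comparison flatter one side?

Disease genes seem unusually connected when compared with random genes in an interaction network. However, they cluster in biological functions that have unusual connections anyway. Choosing control genes with the same mix of functions usually narrows the gap.

Lung cell lines grown in air cover themselves with different depths of liquid. Given equal nanoparticle doses, a deeply covered line possibly passes particles later just because they have farther to travel, making its cells look slow. In both cases, an unmatched background quantity can enter the score.

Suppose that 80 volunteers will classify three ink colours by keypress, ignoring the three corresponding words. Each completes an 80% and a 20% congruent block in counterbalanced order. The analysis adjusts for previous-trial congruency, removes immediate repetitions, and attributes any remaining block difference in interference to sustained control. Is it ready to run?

The conditions differ in composition, and an ingredient that moves a score is easily credited to the intended manipulation. Here, repeated word–response pairings correspond to gene function or liquid depth.

With three colours and congruent proportion p, a word's last response fits with probability p on congruent trials and (1 − p)/2 on incongruent ones. The gap is 0.7 in one block and −0.2 in the other. If a match saves 30 ms, apparent control gains 0.9 × 30 = 27 ms.

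The analysis therefore needs another term. Words retrieve their latest response across several trials, beyond the reach of previous-trial adjustment. This can account for the entire effect, but laboratories disagree, so test it. Code response match as ±0.5 from each word's last occurrence within the block, before exclusions. Add it to a multilevel model and check whether the interaction shrinks by roughly 0.9 times your estimated matching benefit.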